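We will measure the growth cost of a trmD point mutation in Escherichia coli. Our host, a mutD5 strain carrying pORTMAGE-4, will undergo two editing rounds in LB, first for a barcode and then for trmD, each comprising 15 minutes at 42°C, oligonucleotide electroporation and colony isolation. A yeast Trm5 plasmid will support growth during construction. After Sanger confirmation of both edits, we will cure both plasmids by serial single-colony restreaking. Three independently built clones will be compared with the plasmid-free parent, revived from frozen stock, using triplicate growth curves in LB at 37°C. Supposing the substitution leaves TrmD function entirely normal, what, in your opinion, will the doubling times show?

The edited clones will probably have longer doubling times than the parent, by differing amounts, even with fully normal TrmD.

The reason is the host. Off-target mutations would be a minor worry after two pORTMAGE rounds in an ordinary strain, because mismatch repair is suppressed only briefly. However, mutD5 disables replication proofreading permanently, and in LB the errors also saturate mismatch repair, giving very roughly one or more mutations per genome per generation. Each colony represents about 25 generations, so editing and curing could fix a hundred or more mutations per clone. Single-colony picking lets mildly harmful ones persist, while the frozen parent escapes all this passaging.

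Independent clones will carry different mutations, but each burden will tend to slow growth, so their agreement could falsely implicate trmD. Sanger sequencing of the two edits will miss this, and triplicate curves only remeasure the same burden.

Rebuild in a host with normal proofreading, and compare against barcode-only clones taken through the same editing and curing steps.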